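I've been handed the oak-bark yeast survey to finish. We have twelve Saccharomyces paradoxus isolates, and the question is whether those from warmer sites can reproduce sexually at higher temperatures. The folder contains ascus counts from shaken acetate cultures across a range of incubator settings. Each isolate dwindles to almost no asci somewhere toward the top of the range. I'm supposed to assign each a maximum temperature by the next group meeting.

Every hot failure here came from liquid. In related yeasts, plates can support abundant sporulation at temperatures where flasks nearly fail, so these maxima could be too low. I don't know whether that holds for S. paradoxus, so I'll check.

I'll spread water-resuspended YPD overnights, three per isolate, on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Plates and parallel flasks will get ten days at the failing temperatures and at a comfortable one. Then I'll count asci and tetrads, and report each maximum with its culture method.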